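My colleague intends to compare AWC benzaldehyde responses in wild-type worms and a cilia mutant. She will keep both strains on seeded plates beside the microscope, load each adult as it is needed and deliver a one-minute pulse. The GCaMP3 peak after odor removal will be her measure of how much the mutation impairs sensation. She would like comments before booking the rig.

Your controls could be as flat as your mutant. Wild-type adults loaded from food lack an evident peak after this pulse, whereas fasted ones respond. My own suspicion is that being well nourished turns the neuron down. Other groups' findings are not uniform, so first run about ten fed and ten fasted wild types together on your rig. Fast them on bacteria-free plates, adjusting the duration until responses are dependable. Then image both strains fed and fasted, with identical time off food for the two genotypes, counting the minutes in the chip.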